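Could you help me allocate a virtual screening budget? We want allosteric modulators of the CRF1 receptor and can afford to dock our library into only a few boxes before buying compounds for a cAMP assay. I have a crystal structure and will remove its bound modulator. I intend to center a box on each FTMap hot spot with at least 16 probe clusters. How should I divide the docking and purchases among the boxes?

Change how you choose the boxes before dividing the money. CRF1's real intrahelical pocket can score below 16, a threshold established for soluble proteins. Genuine GPCR sites may hold only about ten clusters, and no amount of docking will recover a pocket you never boxed.

1. Submit the seven-helix domain, without fusion partners or ligands, to both FTMap and FTSite.
2. List pockets containing FTMap hot spots 0, 1 or 2, or matching one of FTSite's first three sites.
3. Within every pocket, add the counts of hot spots whose centers are less than 5 Å apart. Rerank and include newcomers to the top three. This helps with some established sites, though its value for discovery is untested.
4. Drop the peptide-binding site and lipid sites, even if they lead the list.

The deleted modulator gives you a reference. If both programs leave its pocket outside the top three, add another site-finding method.

Box the known pocket and every surviving candidate, reserve purchases for each regardless of cluster count, and let the cAMP results direct further spending.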